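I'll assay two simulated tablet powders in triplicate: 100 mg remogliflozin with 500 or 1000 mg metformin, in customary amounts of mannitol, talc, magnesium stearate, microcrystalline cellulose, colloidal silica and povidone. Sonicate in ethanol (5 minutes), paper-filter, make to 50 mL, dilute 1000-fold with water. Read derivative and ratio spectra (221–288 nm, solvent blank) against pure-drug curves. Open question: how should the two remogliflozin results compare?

Your final solutions nominally contain 2 µg/mL remogliflozin with 10 or 20 µg/mL metformin, and the spectrum responds to anything that absorbs or scatters. Could excipients mimic the drug? Filtration removes most insoluble material, mannitol is transparent, and povidone, at roughly 1 µg/mL, absorbs weakly at the short end. A powder without remogliflozin should therefore read near zero, provided metformin cancels.

That cancellation matters more, because metformin dominates near 233 nm. A misplaced zero crossing would give a bias that grows with dissolved metformin. Disagreement between the derivative and ratio results would flag it, and a metformin-only solution would measure it.

However, if you use metformin hydrochloride, its limited solubility in ethanol makes 10–20 mg/mL doubtful. Some will probably stay on the paper, leaving the extracts more alike than intended. Remogliflozin should dissolve readily at 2 mg/mL.

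I expect the two remogliflozin results to agree within experimental scatter, both near 100 mg. Check metformin recovery before treating that as proof of selectivity at 1:10. If it is low, extract with aqueous ethanol, and confirm that 20 µg/mL metformin alone gives no apparent remogliflozin.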